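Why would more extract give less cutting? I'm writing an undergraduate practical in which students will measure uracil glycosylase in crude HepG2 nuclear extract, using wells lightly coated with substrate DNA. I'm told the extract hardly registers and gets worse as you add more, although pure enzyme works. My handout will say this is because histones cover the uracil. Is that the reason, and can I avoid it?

The extract does block the reaction: after a large dose, even surplus pure enzyme cannot excise the uracil. Protein covering the site is the best guess, but enzyme inhibition would also fit, so write "may cover" and drop the histones.

Competitor DNA brings out the activity and leaves pure enzyme unaffected. Students trying other cells or enzymes should test several amounts with and without it before reporting little activity. For your class, premix the buffer to give 1 µg/ml herring sperm DNA in samples and standards, and assign 1, 2 and 4 µg of extract.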